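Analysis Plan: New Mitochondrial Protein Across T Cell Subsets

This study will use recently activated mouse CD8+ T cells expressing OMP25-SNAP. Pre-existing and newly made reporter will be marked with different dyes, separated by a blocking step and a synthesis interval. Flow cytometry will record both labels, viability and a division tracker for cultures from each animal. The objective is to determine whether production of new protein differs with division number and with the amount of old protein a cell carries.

The primary outcome will be background-corrected new-label fluorescence immediately after washing. We will omit the conventional warm washout because autophagy removes signal over roughly 30 minutes to two hours, most rapidly in cells with little old label. A uniform delay could therefore create the very subset difference we are testing for.

New protein will be labeled with 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C. Cells will receive two or three cold washes, each spun for five minutes at 4°C, and will be acquired from ice without delay. Any essential staining will be brief and cold.

A run will be accepted only if tagged cells clearly exceed tag-negative and freshly blocked controls at time zero. Failure will prompt extra washes or less dye. Should a warm rest prove unavoidable, we will adopt the shortest that clears background and require comparable retention between subsets.

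The secondary outcome will be retention at 37°C. Parallel aliquots will receive 20 nM bafilomycin A or vehicle directly after labeling and will be acquired at 30, 60 and 120 minutes. Treatment with 1 µM CCCP for two hours will serve as the positive control for loss.

For each animal, live cells will be gated by division number and old-label intensity. We will calculate:

S(t) = subset median at time t − tag-negative median at time t

Retention = S(t)/S(0)

Conclusions about synthesis will rest on S(0). A dim population will be attributed to clearance if it arises only during incubation and is reduced by bafilomycin. Complete protection will not be required.

S(0) remains subject to turnover before acquisition, and signal loss cannot distinguish degradation from acid quenching. The supporting evidence is confined to this reporter and cell type, so no general half-life will be inferred. Because cold handling and background subtraction rest on reasoning rather than formal optimization, control values will accompany all results.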